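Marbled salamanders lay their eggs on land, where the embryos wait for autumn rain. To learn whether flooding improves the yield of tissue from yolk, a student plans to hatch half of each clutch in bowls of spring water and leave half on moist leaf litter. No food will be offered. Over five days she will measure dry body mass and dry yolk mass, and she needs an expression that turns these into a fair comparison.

Suppose an animal consumes a dry mass Y of yolk and retains a proportion E as tissue. Inside the egg, its gain is EY, so gain divided by yolk loss recovers E.

A swimming larva has another route to mass, since even an unprovisioned bowl may contain microorganisms and debris. Call the tissue built from these D, and the undigested residue R. Its measured gain is G = EY + D + R. Writing f = (D + R)/G gives EY = G(1 − f), and therefore G/Y = E/(1 − f).

If f were 0.2, efficiency would be overstated by a quarter, and only in the flooded group. The weights cannot supply both E and f. The student must find an interval in which f is effectively zero, which requires looking at guts.

1. Sample every clutch at division and both treatments at matching ages, including several times on the first day. Visible yolk can be gone within two days.
2. Photograph each animal's underside through a dissecting microscope, opening opaque bellies. Record yolk, foreign contents and feces as three scores, using the embryos on litter as the baseline.
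3. Confine yolk claims to samples before ingestion starts. To extend that interval, try rinsing larvae, filtering the water and replacing bowls often, then reinspect.
4. Compute dry tissue gain over dry yolk loss by clutch and treatment. Exclude gut contents from both, taking care where yolk lies within the gut. This removes R but leaves D, so it cannot repair later samples.
5. Establish whether a size advantage precedes foreign material. If it does not, or guts cannot be examined, report greater growth in water and offer both yolk use and incidental feeding as explanations.

The algebra is exact, but the evidence for such ingestion is qualitative and comes from a frog. Inspection will show whether these salamanders swallow material, though it will not measure f.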